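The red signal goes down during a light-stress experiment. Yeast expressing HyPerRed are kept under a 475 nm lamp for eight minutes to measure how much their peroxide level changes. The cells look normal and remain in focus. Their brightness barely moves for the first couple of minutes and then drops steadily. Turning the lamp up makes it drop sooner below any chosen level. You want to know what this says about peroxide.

This pattern is compatible with rising peroxide. The blue lamp bleaches HyPerRed, and more light bleaches it faster. Oxidation may offset the loss at first, but it can only about double the sensor's brightness, and bleaching continues for as long as the lamp is on. The raw slope alone therefore cannot tell you which way peroxide moved.

To resolve it, repeat each lamp setting with yeast expressing C199S, the peroxide-insensitive version, leaving exposure and frame timing unchanged. Express every cell's median fluorescence as a fraction of its pre-lamp value. Then divide each sensor fraction by the average C199S fraction for that moment and setting. A result above 1 means that the sensor lost less than bleaching predicts, which indicates increased peroxide. This is a relative measure and depends on the probes bleaching alike.

Do not reuse one control curve across lamp settings, since their bleaching rates differ. Avoid detrending the sensor with its own fitted decay, which removes signal. If the two probes decline together, add 0.4 mM peroxide under minimal light to check that the active one responds.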